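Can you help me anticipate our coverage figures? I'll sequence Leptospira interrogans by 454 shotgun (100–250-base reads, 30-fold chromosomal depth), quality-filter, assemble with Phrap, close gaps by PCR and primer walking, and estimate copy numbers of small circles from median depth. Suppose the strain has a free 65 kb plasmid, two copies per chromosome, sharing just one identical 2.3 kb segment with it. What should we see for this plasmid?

Depth scales with copy number, so two plasmids per chromosome should give about twice the chromosomal 30-fold coverage.

The shared 2.3 kb segment is much longer than any read, so Phrap may collapse it, break contigs there or misjoin plasmid and chromosome. Such repeats can make integrated DNA look circular, but this plasmid is free, and there is only one ambiguity to resolve. PCR from unique flanks can readily span 2.3 kb, and primer walking will establish which flanks belong together.

The repeat also distorts local depth. If all its reads pile onto one copy, it will show roughly 90-fold coverage, comprising 60 from the plasmid and 30 from the chromosome. If they are divided evenly, each location will show about 45-fold. However, it occupies only about 3.5% of the plasmid, far too little to move the median appreciably.

The plasmid should therefore close as a separate 65 kb circle with a median depth of roughly 60-fold, giving about two copies per chromosome. Any marked anomaly should be confined to the shared segment.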